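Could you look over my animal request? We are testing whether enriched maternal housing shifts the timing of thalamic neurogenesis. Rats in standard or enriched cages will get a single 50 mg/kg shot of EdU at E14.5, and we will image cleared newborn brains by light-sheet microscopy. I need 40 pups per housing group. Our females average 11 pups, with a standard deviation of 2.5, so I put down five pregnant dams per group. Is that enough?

Five should supply the pups, provided you halve the dose. Your average comes from untreated mothers. EdU is more toxic than BrdU, and a single shot above about 25 mg/kg can leave fewer pups by delivery. Between 10 and 25 mg/kg, litters stay close to normal and neurons remain easy to detect.

At 25 mg/kg, provisionally keep your mean of 11. The yield you can expect with about 95% assurance is dams × mean − 1.645 × SD × √dams. That comes to about 46 pups from five dams and 36 from four. If your original dose cost half the pups, which is only a scenario, you would need about twice the animals.

Begin with part of each group, and check live births in standard housing against your records, since the cutoff is not precisely known. Clear one brain right away. If its center is dim, work on reagent penetration first. If it is bright but births are down, go toward 10 mg/kg before enlarging the request. Finally, check separately that five independent litters per group give your housing comparison enough power.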